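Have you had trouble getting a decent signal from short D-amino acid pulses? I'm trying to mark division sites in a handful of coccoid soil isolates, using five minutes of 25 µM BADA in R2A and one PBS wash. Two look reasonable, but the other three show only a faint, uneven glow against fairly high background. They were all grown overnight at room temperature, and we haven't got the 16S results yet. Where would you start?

I'd start with actively growing cultures and more washing. Weak signal is common with short pulses, and after a night in R2A some isolates may be stationary while others have barely started. Dilute into fresh medium and label once the OD is clearly rising.

One wash also leaves plenty of free BADA, so do three in cold PBS. You can first stop the pulse with ice-cold 70% ethanol for 15 minutes to prevent label turnover. Mount on PBS agarose to avoid fluorescence from the medium.

Your dose is low for unknown organisms, too. Take one good isolate and one poor one, and compare 25 and 250 µM for five and 20 minutes. A pulse of around 5 to 10% of the doubling time usually picks out division sites. Include unstained cells, cells fixed before labelling, and a sample labelled for a full generation.

Glow in unstained cells means autofluorescence, so change colour. Extra signal in the prefixed cells means the dye is sticking, while clean walls only after long labelling suggest slow incorporation. If even that fails, try HADA, which is smaller and crosses outer membranes more readily. A quick Gram stain will help flag that possibility while you wait for the 16S.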